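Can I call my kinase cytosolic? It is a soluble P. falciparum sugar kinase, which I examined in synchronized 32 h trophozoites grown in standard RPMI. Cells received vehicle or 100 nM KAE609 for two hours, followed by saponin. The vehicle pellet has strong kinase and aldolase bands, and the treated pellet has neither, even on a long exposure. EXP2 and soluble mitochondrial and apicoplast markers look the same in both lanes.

Yes, your blot supports a cytosolic location. Trouble arises when a protein remains in the pellet after a modest dose and is declared organellar. Some cytosolic enzymes escape less readily than aldolase, so such a remainder needs testing at 1 µM KAE609.

Your kinase has already disappeared at 100 nM, leaving no remainder to misread. The vehicle lane shows that its loss depends on the drug, and the retained luminal markers argue against ruptured organelles. Report it as cytosolic within your detection limit, without repeating at a higher concentration.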